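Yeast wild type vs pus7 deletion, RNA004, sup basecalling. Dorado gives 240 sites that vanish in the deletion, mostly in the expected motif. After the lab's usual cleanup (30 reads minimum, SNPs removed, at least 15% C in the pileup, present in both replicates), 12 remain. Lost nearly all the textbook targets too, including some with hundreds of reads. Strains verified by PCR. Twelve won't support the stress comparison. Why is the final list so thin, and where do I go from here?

The 15% C filter is almost certainly what is removing your sites. It comes from RNA002 workflows, where pseudouridine was detected through U-to-C miscalls. RNA004 with sup basecalling reads many pseudouridines correctly as U and records the modification in the MM and ML tags, so even a fully modified site can show only a few percent C. That would explain losing textbook targets with hundreds of reads, while loss in the deletion and the right motif suggest most of the 240 are real. How much miscalling remains varies with sequence context and may differ in your setup, so check this on your own data.

To confirm, apply each filter separately to the 240 and count the survivors, then see which step removes the textbook targets. If it isn't the C cutoff, check the SNP list, since variants called from these RNA reads can include pseudouridine miscalls. Use DNA-derived variants instead. Also check that the script handles minus-strand genes, where the mismatch appears as A-to-G. The depth and replicate rules will cost you some sites, but mainly on poorly covered transcripts.

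Then drop the C requirement and rebuild the list from modkit pileup, using one fixed probability threshold for every sample. Don't add C calls to the modified count, since they can reflect variants or mismapping. I would start with 30 valid reads in both strains, a wild-type fraction at least 10 percentage points above the deletion, and a deletion fraction below about 5%, in both replicates. Test the counts with Fisher's exact test or a beta-binomial model at 5% FDR. Swapping the strain labels gives a useful estimate of false positives, and leaving the motif out of the filters keeps it as an independent check. You shouldn't need new sequencing for this.

For the stress comparison, take the union of sites from all conditions and quantify each everywhere, or you will miss sites that appear only under stress. Include a stressed deletion sample, and aim for three replicates and about 100 reads per site. If depth still limits you, pool replicates for discovery and quantify them separately, or follow your key targets by bisulfite amplicon sequencing.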